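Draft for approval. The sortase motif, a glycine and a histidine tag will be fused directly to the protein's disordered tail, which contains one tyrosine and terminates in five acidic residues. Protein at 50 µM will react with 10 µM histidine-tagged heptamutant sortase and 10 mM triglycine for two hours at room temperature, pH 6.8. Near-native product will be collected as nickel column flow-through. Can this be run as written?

Comments. Enzyme carryover should be minor, since the column retains tagged sortase.

The draft does, however, choose the attachment point on accessibility alone. What lies beside a recognition sequence can limit its use even when nothing covers it. In this construct the neighbors are five acidic residues, which may impair binding of the motif's leucine, although the cause is unconfirmed. Unreacted protein would keep its tag and stay on the column, so slow ligation would masquerade as poor recovery.

An acidic stretch directly before the motif can leave the reaction incomplete after four hours, however flexible the tail. Please revise as follows.

1. Place one glycine between the acidic stretch and the motif, retaining the glycine after it.
2. Run a small room-temperature pilot, measuring conversion by intact mass every 30 minutes for four hours. Expect over 90% by the end.
3. Stop the full preparation at the time when product plateaus.
4. If the protein cannot last that long, use a ten-residue glycine-serine spacer, which should need only 30 minutes.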